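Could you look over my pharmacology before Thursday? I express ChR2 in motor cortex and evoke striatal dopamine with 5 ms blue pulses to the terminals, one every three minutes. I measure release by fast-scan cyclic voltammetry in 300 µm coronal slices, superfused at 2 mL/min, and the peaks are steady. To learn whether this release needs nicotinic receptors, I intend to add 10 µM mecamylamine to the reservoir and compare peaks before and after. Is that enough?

Wash the drug in as you propose, and keep stimulating until the peak settles at a plateau before you measure its effect.

Delivery becomes a concern when mecamylamine is injected systemically into a living mouse. There, even 10 mg/kg can spare dopamine evoked from cortical terminals, so the test calls for infusion through an optofluid cannula. Your slices receive a known concentration directly from the bath, with no peripheral effects to cap the dose, so your design needs no change.

Collect at least five stable baseline responses, then switch solutions while holding the light power, interval and electrode position fixed. Average the last few plateau responses and calculate percent remaining as 100 × drug peak / baseline peak. Interleave vehicle slices on the same schedule to measure rundown. Compare the two conditions with the mouse as the unit of replication, and do not depend on washout, because mecamylamine reverses slowly.

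A loss clearly beyond that in vehicle supports the conclusion that release in your slices depends on nicotinic receptors.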